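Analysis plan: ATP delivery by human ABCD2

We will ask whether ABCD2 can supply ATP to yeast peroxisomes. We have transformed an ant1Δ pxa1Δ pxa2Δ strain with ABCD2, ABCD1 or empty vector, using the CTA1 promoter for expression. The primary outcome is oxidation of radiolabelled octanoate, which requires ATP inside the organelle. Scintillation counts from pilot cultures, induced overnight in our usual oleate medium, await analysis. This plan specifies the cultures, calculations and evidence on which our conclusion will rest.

A verdict based on the pilot counts could wrongly classify ABCD2 as inactive. Yeast converts oleate to oleoyl-CoA, an ABCD2 substrate that apparently competes with ATP, and washing the cells does not remove the effect. ABCD1 prefers longer chains, so its success would not validate the medium.

The primary analysis will therefore use new cultures grown on ethanol without added fatty acids. These retain enough β-oxidation capacity for the assay.

1. Preculture all strains for at least 24 hours in selective 0.5% glucose medium.
2. Grow them overnight at 28°C in 2% ethanol, 6.7 g/L yeast nitrogen base, 1 g/L yeast extract, 25 mM potassium phosphate at pH 6, and required supplements. Exclude both oleate and its ester Tween 80.
3. Prepare parallel cultures with oleate for ABCD2 and 100 µM C22:0 for ABCD1, each with a matching vector control.
4. Wash the cells and resuspend them at an OD600 of 1 in glucose-free 9 g/L NaCl.
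5. Dilute tenfold into saline containing 50 mM MES at pH 6 and 10 µM [1-¹⁴C]octanoate. Incubate in sealed vials for one hour at 28°C.
6. Stop with perchloric acid and trap CO₂ overnight in NaOH.
7. Calculate rate = (labelled CO₂ + acid-soluble products) / (time × cell number). Compare each rate with empty vector from the same medium. Competition predicts a smaller gain where fatty acid was added.
8. Confirm positives with peroxisome-targeted ATeam, because octanoate activation also needs CoA. Suspend cells in MES with 2% glucose, correct for background, and subtract the nonbinding sensor's 527/475 nm emission ratio from the active sensor's ratio. Verify comparable cytosolic ATP with a cytosolic sensor.

Our report will state that competition has not been shown with purified transporters and that carbon source also affects metabolism and expression. Without sensor confirmation, any ABCD2 claim will remain provisional.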